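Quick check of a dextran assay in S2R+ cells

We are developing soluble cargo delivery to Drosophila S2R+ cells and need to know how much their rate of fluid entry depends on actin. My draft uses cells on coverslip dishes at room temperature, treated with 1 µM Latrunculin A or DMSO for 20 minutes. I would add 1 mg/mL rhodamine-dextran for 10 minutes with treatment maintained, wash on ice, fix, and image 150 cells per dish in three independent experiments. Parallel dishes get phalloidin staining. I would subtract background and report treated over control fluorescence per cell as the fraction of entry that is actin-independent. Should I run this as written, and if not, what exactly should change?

The ratio we would get compares dextran remaining after ten minutes, and calling that entry assumes little has left. Fluid taken into early endosomes can return to the medium within minutes, even at room temperature, so ten minutes may already reflect a balance of uptake and release. Actin also participates in endosomal sorting and recycling. If latrunculin slows release, treated cells could retain nearly as much as controls despite taking in much less.

Would that cancel in the ratio? Only if both groups lost the same proportion, which we have no reason to expect. Even without an effect on recycling itself, the surviving entry route could deliver to compartments that empty at a different speed. More cells would just make a biased number more precise. Sampling the first few minutes limits this problem, and a fitted slope also separates uptake from a constant offset due to surface-bound dye. At 1 mg/mL, we should have workable signal.

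The drug treatment is less troubling. Twenty minutes at 1 µM is reasonable, keeping it present prevents recovery, and phalloidin will reveal a gross failure to disrupt filaments. Room temperature suits these cells, and ice-cold washing largely stops traffic. Three independent experiments are adequate if we treat them as the replicates.

Latrunculin will change cell shape, however, so a single focal plane could sample different fractions of treated and control cells. Fixation matters too, because ordinary dextran lacks the amines needed for aldehyde crosslinking and can leak away. Rhodamine itself is fairly insensitive to endosomal acidity.

We should replace the ten-minute pulse with one-, two- and three-minute pulses and report the treated-to-control ratio of initial slopes as latrunculin-resistant entry. Recycling is a real risk to the original measurement, though I cannot say how large the bias would be. Use lysine-fixable dextran, and sum fluorescence through whole-cell z-stacks. Keep everything else as drafted.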